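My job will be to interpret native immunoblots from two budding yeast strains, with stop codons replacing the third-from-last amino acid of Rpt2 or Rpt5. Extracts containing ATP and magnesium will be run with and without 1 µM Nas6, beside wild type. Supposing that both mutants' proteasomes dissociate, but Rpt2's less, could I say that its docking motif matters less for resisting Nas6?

Unequal starting amounts of 26S are the obvious concern, but each strain has its own untreated reference.

A mild effect from a small truncation also raises the possibility of incomplete inactivation, rather as irradiated soil can harbour survivors that later fill a plate. That requires something to be left behind. Rpt2 lacking just one residue resists Nas6, possibly because the motif's tyrosine still binds.

These stops, however, remove the last three residues, which is the entire motif in each protein. No piece remains to soften the result.

I'd therefore take the ordinary reading, that both motifs help and Rpt2's matters less in this assay. I'll report each strain's loss of doubly capped proteasomes and gain of free regulatory particle.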